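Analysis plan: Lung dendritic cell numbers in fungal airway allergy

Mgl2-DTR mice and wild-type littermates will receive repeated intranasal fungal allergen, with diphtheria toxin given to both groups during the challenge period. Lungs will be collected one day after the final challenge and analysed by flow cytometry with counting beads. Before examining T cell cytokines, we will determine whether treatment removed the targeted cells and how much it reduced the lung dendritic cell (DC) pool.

**Rationale.** Broad DC counts can conceal effective depletion when a CD11c-driven receptor is targeted repeatedly during lung inflammation, because CD64+ inflammatory DCs can rise enough to offset conventional DC losses. Our receptor is driven by Mgl2. This narrower depletion is expected to lower total lung DCs in fungal airway allergy, so we will use the standard comparison of target and total counts.

**Measurement.** We will gate live, single CD45+ cells, exclude macrophages, and count MHCII+CD11c+ DCs and the Mgl2+ target population. Identical gates will apply to both genotypes. Bead recovery and the fraction of lung stained will give absolute numbers.

**Estimation.** For both counts, the reduction will be 1 − (mean Mgl2-DTR count / mean wild-type count). Each mouse will be one experimental unit, and we will show individual values and 95% confidence intervals.

**Decision.** Loss of the target cells with a lower total will be read as successful depletion. The total should fall only partly, because Mgl2-negative DCs are not targeted. Unchanged counts will prompt checks of genotype and toxin delivery before cytokines are interpreted.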